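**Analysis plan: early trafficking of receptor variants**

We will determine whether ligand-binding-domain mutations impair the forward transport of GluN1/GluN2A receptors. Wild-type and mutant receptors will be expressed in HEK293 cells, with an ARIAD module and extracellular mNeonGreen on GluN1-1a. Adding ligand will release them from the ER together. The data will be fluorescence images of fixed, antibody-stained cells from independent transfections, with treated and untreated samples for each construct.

ER export is usually scored as rising colocalization with a Golgi marker, but this requires cargo to accumulate in that compartment. GluN1/GluN3A does so, whereas GluN1/GluN2A is expected to appear at the surface within an hour with no detectable GM130 enrichment. Colocalization could thus conceal a real defect.

The primary outcome will instead be anti-mNeonGreen staining of unpermeabilized cells after 60 minutes in 1 µM ligand. We will calculate background-subtracted surface intensity divided by native mNeonGreen intensity for each whole cell, expressed relative to released wild type. We will aim for 50 or more cells per condition and model log-transformed ratios with variant and ligand as factors.

As results are not consistent across laboratories, we will first follow wild type with both readouts, using GluN1/GluN3A at 0 and 30 minutes as the positive Golgi control. Colocalization will be admitted as an outcome only if wild-type GluN1/GluN2A shows a rise. A flat curve will not be taken as proof of Golgi bypass, and antibody uptake will be measured wherever internalization could explain a surface deficit.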